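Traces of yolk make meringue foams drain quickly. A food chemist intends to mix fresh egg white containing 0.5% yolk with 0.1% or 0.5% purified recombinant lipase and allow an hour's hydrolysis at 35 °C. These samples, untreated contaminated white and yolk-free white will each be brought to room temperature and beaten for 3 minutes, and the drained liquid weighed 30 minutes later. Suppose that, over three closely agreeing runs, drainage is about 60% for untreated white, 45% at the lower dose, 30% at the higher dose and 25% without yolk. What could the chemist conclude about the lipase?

Let's start with the size of the effect. Yolk raises drainage from 25% to 60%, and the two doses recover 15 and 30 of those 35 points. Now we ask what else happened to the treated samples.

They spent an hour at 35 °C, which the untreated white apparently did not. Warm standing lets carbon dioxide escape, raises pH and can thin the white. But it is far too mild to denature the main proteins, and everything is beaten at room temperature. Both doses also get the same hour, so warming can't explain the 15 points between them.

Next we look at what comes with the enzyme. A crude lipase might bring proteases or bulky carriers that change foaming, but purified recombinant material makes that unlikely. Residual salt or stabiliser at these additions would hardly change viscosity enough to halve drainage.

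Finally, lipase is itself a protein that adsorbs to surfaces. White already contains roughly 10% protein, so the higher dose adds only a twentieth more, a small contribution to foaming. Binding yolk lipid is more credible, since there is only roughly 0.15% lipid present. Still, that is around ten or more lipid molecules per enzyme even at the higher dose, and an active lipase bound to accessible triglyceride for an hour will be hydrolysing it. Binding may contribute, but catalysis is the likelier explanation.

So we can conclude that the lipase treatment improves the foam stability of contaminated white in a dose-dependent way, removing about 43% of the excess drainage at 0.1% and about 86% at 0.5%, which is close to yolk-free performance. Hydrolysis of yolk triglyceride is the most likely reason. If the chemist wants to establish that mechanism directly, she could measure lipid breakdown and compare an inactive enzyme, but the practical conclusion stands.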